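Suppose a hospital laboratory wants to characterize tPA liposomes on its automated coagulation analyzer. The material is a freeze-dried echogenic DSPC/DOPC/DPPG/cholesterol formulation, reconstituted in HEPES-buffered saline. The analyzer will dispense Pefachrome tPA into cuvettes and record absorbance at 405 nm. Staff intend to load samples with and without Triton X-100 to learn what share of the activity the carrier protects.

**1. What would the planned comparison miss?**

It would miss tPA that is shielded from proteins but still cleaves the small substrate. On any instrument, that enzyme contributes to the intact rate and gets counted as external.

**2. Which samples should be loaded?**

Load liposomes treated with buffer (A), a twofold molar excess of the inhibitor PAI-1 (B), 0.5% Triton (C), and Triton followed by PAI-1 (D). Treat at 3–5 µM tPA for five minutes per addition, then dilute into range. Process free tPA identically. PAI-1 should nearly silence both free tPA and D; otherwise, repair inhibition or lysis. Activity that persists in B but vanishes in D is shielded.

**3. What should the analyzer calculate?**

The gain on lysis varies among laboratories, so first divide C by free tPA's C/A. If this corrected C clearly exceeds A, begin with 100 × [1 − (A − B)/corrected C], an unvalidated estimate. Otherwise, program **100 × B/A** as the shielded percentage and print 100 × D/C beside it as background.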